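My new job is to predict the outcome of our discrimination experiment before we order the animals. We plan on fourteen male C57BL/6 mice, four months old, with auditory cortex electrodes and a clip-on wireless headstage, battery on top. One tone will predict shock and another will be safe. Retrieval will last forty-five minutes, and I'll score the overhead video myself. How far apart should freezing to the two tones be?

I notice that the recording equipment has its own route to the behavioral score: it must be carried, and the score is time spent motionless. If carrying something makes an animal rest in a pose that could also be the response, I end up measuring a mixture whose proportions I can't see.

In our box, that would be a mouse with its nose down or head tilted, supporting the headstage on the floor or wall, probably because of the weight. Rest during safe tones would pull the scores together, and I'd report generalization. Throwing out those stretches would cost me real freezing to the shock tone. There's too little evidence to put a number on either error.

So I can't promise a gap, or even usable freezing scores. Being adult males doesn't protect these mice, and watching every frame won't tell me why a propped mouse is still.

I'll ask for a few pilot animals first, and weigh everything, cement included. After habituation, which I can't assume solves it, I'll film them unconditioned for forty-five minutes with and without the headstage, adding a side camera. I'll compare locomotion, immobility and propping. If they prop, or immobility climbs beyond its daily variation, we lighten and lower the assembly and try again. If that fails, the order must include a separate cohort for freezing without devices, and I'll align the recordings to the two tones.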